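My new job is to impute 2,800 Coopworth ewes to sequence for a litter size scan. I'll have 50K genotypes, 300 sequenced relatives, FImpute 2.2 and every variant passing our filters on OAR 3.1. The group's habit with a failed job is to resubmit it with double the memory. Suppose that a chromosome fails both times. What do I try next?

Our filters judge variants one at a time. Nothing asks whether a neighbourhood has enough measured points to support all that I want inferred within it. When a calculation is badly underdetermined in one spot, extra hardware adds no information. It may halt there, or carry on and return guesses.

My measured points are array markers, so the danger lies where they thin out and sequence variants pile up, probably at duplications, misassemblies or very polymorphic loci. FImpute can lose an entire chromosome over a few such megabases. I could spend weeks splitting files blindly, and still miss litter size loci in bad patches of the chromosomes that did finish.

So I'll locate the candidates before making any inputs, counting both kinds of site in 1-Mb windows. There is no validated cutoff, so each chromosome's median will be my yardstick. Chromosome 10 at 70–74 Mb is a known offender, if on slim evidence, and I'll remove it from reference, targets and map at the outset, then renumber. If another chromosome dies, its most extreme flagged block comes out before I touch the memory setting. Removed intervals go in the report as untested. Other flagged windows stay, but I'll cross-validate by window and distrust associations wherever the correlation is below about 0.7.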